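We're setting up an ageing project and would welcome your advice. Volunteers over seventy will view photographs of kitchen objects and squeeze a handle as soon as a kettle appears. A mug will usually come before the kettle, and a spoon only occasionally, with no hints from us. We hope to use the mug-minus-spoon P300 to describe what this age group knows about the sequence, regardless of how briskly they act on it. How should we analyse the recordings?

Check that the signal is separable from briskness before calling it knowledge. In young adults who can report the predictive cue, the enhancement can escape detection once response times are equated, and a similar one distinguishes fast from slow trials with that cue. Results aren't consistent across labs, and in older people this is a risk to test.

Ask volunteers to explain the sequence, and analyse late trials from those who can. Start with parieto-occipital amplitude at 300–600 ms, confirming that this covers their typically later P300, then fix the window and test.

Within volunteers, pair mug and spoon trials with squeeze times under 5 ms apart, repeating at 10 and 15 ms. Contrast the quickest and slowest thirds of mug trials. Above all, draw equally small unmatched samples from the same volunteers and compare effects using confidence intervals. A disappearance counts only if these samples keep the difference.

If matching spares the effect, report information beyond speed. If matching alone clearly reduces it and quick trials show larger P300s, describe knowledge from the explanations.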